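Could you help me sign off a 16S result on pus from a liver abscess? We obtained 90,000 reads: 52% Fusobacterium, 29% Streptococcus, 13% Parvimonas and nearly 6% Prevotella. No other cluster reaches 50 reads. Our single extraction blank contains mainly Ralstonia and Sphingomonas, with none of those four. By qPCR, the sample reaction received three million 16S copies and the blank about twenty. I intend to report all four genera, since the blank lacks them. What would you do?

I would report all four, as you propose.

Absence from a blank is weak evidence when a specimen supplies very little template. Under those conditions, a reagent molecule that happens to enter one tube and miss another can claim a visible share of the reads. Your reaction received three million copies. A single stray copy among them would be expected to give 90,000 divided by 3,000,000, or 0.03 reads. Even the blank's entire content would amount to less than one read. Prevotella, your smallest finding, corresponds to well over a hundred thousand copies if amplification was roughly even. Chance reagent input cannot explain it.

The ordinary workflow is therefore enough.

1. Confirm that the run met your usual quality criteria and that the specimen identifiers and indexes match the worksheet.
2. Apply your routine filters for poor reads, chimeras and clusters under 50 reads.
3. Compare the remaining taxa with the blank, and record that none overlaps. It is no surprise that Ralstonia and Sphingomonas are missing from the filtered sample, because the abscess DNA has swamped them.
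4. Check each assignment against your reference database, naming species only where the sequenced region separates them.
5. Report Fusobacterium, Streptococcus, Parvimonas and Prevotella as detected. If you include percentages, label them as shares of reads, since gene copy number and amplification efficiency differ between organisms.
6. File both qPCR values with the result, so that a later reader can see what supports it.

You have no need for replicate PCRs, extra blanks or a cutoff tied to a contaminant, and I would not delay the report for them. Use your standard comment that DNA detection does not establish viability and that rarer organisms may be missed at this sequencing depth. The clinicians can read this as a mixed bacterial population in the submitted pus.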